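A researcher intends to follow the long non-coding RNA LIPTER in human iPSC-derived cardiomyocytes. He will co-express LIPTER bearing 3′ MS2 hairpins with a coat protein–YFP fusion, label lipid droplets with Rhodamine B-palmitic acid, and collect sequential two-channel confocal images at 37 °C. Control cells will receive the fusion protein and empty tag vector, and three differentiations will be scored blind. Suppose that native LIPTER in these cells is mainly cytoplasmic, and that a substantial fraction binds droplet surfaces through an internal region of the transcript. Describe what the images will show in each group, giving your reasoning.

The coat protein binds MS2 hairpins, so each tagged transcript gathers several YFP molecules and reports where the RNA lies. The obvious expectation is that cells expressing tagged LIPTER will contain cytoplasmic YFP spots, many of them on droplets marked by the rhodamine-labelled fatty acid.

This could fail if the hairpins and their bound proteins redirected the RNA or prevented droplet binding. For that to happen, the tag would have to mask or refold the binding region, or hold the transcript in the nucleus. Here, however, binding depends on an internal region, whereas the hairpins sit at the 3′ end and fold as compact, self-contained units, so interference is unlikely. MS2-tagged RNAs are also ordinarily exported, even when the coat protein carries a nuclear localisation signal. The added mass may slow diffusion, but that should do little to change where the RNA accumulates over hours of expression. Nor is the tag likely to create an association, since neither the hairpins nor the fusion protein has a droplet-targeting element, and the control cells contain both.

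In those controls, YFP should be diffuse, or mainly nuclear if the fusion has a localisation signal. The tag-only RNA may produce some spots, but these should meet the round, rhodamine-positive droplets only by chance, without enrichment at their edges.

In cells with tagged LIPTER, YFP spots should lie mainly in the cytoplasm, above a background of unbound fusion protein. A substantial fraction will sit at droplet margins, forming dots, arcs or rings around larger droplets and appearing to overlap those too small to resolve. Bound spots should move with their droplets in successive frames, while the remainder stay dispersed.

The obvious reading therefore holds: blind scoring across the three differentiations should show YFP enriched at droplet surfaces with tagged LIPTER, and no such enrichment with the empty tag.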